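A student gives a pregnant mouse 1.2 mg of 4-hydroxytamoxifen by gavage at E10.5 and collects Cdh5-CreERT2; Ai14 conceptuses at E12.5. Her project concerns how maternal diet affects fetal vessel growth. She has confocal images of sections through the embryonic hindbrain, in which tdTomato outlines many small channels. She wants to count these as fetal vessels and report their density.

**When would red outlines mislead her?** They mislead in the placental labyrinth. There, this pulse labels sinusoidal trophoblast giant cells and MCT1-positive syncytiotrophoblast I alongside fetal endothelium and roughly 70% of hematopoietic progenitors, sparing MCT4-positive syncytiotrophoblast II. Maternal blood spaces therefore have red borders too.

**Does that affect these images?** It does not, because the hindbrain contains neither trophoblast nor maternal blood spaces.

**How should she proceed?** She should count red-walled vessel profiles, ignore free blood cells as usual, and divide by the tissue area examined.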